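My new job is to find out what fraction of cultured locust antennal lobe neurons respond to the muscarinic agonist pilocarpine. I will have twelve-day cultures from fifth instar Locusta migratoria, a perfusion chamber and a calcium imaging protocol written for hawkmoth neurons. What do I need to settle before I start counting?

Several standard AM calcium dyes barely give a usable cytosolic signal in cultured neurons of this locust. That goes straight to my fraction, because a cell with a failed indicator looks just like one that ignores pilocarpine. I can't take the hawkmoth recipe on trust.

Perhaps the neurons shut the dye into compartments and expel it, though that is untested, and weak uptake or incomplete ester cleavage would also fit. My choice is the same in each case. Cal-520 AM works in these antennal lobe cultures, so I'll order it.

I'll need L15 with 10 mM HEPES at pH 7.3, first for a 10 minute wash and then for loading at 8 µM, which takes 90 minutes at 30 °C.

I also need a defensible denominator. After pilocarpine, every dish will get the ionophore calcimycin at 5 µM with calcium in the bath. Cells that stay flat even then go into a separate tally as unreadable. I'll report detectable pilocarpine responders as a fraction of the cells that clearly answer calcimycin.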